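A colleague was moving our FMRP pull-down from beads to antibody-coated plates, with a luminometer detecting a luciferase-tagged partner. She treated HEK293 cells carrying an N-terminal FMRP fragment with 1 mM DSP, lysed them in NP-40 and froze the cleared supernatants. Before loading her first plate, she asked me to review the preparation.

Her supernatants may contain little bait. Standard DSP doses can send most of this fragment into the pellet, whereas roughly 100-fold less, 1–10 µM, preserves solubility. A few twofold dilutions would not get there. She should start again near 10 µM for 30 minutes at room temperature, testing 0.5–100 µM alongside untreated cells. After blotting both fractions under reducing conditions, she should keep the highest dose before the pellet-to-supernatant ratio rises for bait or partner. Evidence for this window is narrow, so she should also check whether DSP improves partner recovery.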